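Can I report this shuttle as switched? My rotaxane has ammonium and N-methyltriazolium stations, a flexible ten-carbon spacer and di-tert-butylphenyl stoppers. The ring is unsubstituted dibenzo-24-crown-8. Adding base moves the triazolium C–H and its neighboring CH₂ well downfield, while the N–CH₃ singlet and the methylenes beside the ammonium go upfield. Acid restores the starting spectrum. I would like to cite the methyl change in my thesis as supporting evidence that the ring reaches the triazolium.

Yes, the usual reading is right for your compound.

The methyl needs different treatment when the crown carries a flexibly tethered porphyrin. In that case the protonated dication probably folds so that the porphyrin already shields the unoccupied triazolium. Shuttling loosens this contact, and the methyl moves downfield by something like 0.6 ppm even though the ring arrives as intended.

Your ring is plain dibenzo-24-crown-8, so there is no pendant whose shielding could be lost. A flexible spacer alone does not produce the reversal. When the crown reaches the triazolium, its benzene rings shield the methyl, giving the upfield change you see.

Tabulate each change as the shift after base minus the shift before. Lead with the downfield triazolium C–H and neighboring CH₂, which show the ring arriving, and the upfield methylenes, which fit deprotonation and its departure. Then cite the methyl as support, and include the acid-restored spectrum to show reversibility. You do not need a conformer search to make this assignment.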